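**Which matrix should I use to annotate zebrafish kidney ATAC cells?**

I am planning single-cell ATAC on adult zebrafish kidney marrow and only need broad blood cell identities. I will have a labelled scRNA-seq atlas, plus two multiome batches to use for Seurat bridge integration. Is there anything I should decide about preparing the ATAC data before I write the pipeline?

**Best answer:** Keep your bridge, but start with gene activity: fragments counted per gene, commonly including 2 kb upstream, with matching definitions and normalization for bridge and query. Build the ATAC reduction from that. In healthy human marrow, the usual peak input gets broad identities wrong more often, with Seurat and partial least squares alike. Whether this extends to zebrafish or ATAC-only queries is unsettled. Predict each multiome batch from ATAC alone, bridging through the other, and score both inputs against its RNA labels. Go with gene activity unless peaks consistently tie or win for your types.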